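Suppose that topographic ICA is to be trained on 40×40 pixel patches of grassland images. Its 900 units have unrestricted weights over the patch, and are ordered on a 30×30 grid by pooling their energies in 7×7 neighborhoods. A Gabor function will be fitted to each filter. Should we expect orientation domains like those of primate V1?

Notice that each unit has two positions, where it sits and where it looks, and that the design does not bind them together. A pattern in one set of coordinates can dissolve in another unless a smooth mapping connects the two.

In V1, retinotopy provides that connection. In this model it holds only over short stretches of grid, so separate clusters with conflicting orientations pile onto the same part of the image. The grid will display domains and pinwheels, and an analyst who stopped there would wrongly credit the model with explaining primate maps.

The orientation map must therefore be built and tested in visual space. Exclude fits with a mean absolute error above 12.5% of the filter's range, and plot the other units at their fitted centers, with a cyclic color scale and no smoothing. Form K equal orientation classes, for K = 4, 5 and 6. Histogram each class's M centers into B equal bins, with B near M, and compute D = Σ p log(pB), where p is the fraction in a bin and empty bins add zero. Locate D among the values for 10,000 sets of M uniformly random points.

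Domains would raise D. Expect instead a salt-and-pepper map, with D often in the lowest 5%. That expectation rests on a narrow range of images, so run the test on the grassland model itself.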